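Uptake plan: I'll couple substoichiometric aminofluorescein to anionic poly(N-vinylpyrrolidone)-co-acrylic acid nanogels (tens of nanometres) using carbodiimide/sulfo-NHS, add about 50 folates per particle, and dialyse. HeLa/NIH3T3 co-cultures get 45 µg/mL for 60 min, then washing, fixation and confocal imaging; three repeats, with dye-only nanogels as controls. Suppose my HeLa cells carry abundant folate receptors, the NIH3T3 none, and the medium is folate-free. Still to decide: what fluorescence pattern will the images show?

The pattern depends on how much receptor binding adds to ordinary uptake. Your particles are hydrophilic and anionic, so nonspecific adhesion should be modest, although both lines will take some in by pinocytosis. Folate binds its receptor with roughly nanomolar affinity, and with about 50 per particle, enough should be accessible even if some are buried or coupled unfavourably. Folate-free medium removes the main competitor, and thorough dialysis should remove unreacted ligand.

One concern is that conjugation could swell, shrink or aggregate the gels, changing uptake through size. Fifty folates add only about 22 kDa to a particle probably weighing hundreds of kilodaltons or more, and each retains a carboxylate. The dye is substoichiometric and present in your control too, so the gels should stay charged and dispersed. To mimic targeting, a size change would have to be substantial and strongly favour HeLa over NIH3T3 in the same dish. That is unlikely, and light scattering in medium would reveal gross aggregation.

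The lines may also differ in basal endocytosis, but your dye-only particles measure that directly. Compare the HeLa-to-NIH3T3 ratio for each preparation, which also cancels differences in particle brightness, and identify the cells by a marker independent of the green signal.

I expect the folate nanogels to make HeLa cells clearly brighter than neighbouring NIH3T3 cells at 60 minutes, with cytoplasmic puncta, some membrane staining and largely dark nuclei. NIH3T3 cells should show faint fluorescence, not necessarily none. Dye-only nanogels should give weaker, more similar labelling of both lines. Use a neutral or slightly alkaline mountant to keep fluorescein bright, and optical sections to separate surface from internal signal. Excess free folate should remove most of the HeLa advantage, which would confirm that the receptor is responsible.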